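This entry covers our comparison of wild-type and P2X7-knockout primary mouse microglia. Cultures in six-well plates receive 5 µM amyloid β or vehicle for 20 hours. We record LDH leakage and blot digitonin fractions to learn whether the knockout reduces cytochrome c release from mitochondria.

1. Keep all media, even with low LDH. Released cytochrome c appears to leave in microvesicles through P2X7-dependent loading, so cytosol can rank the genotypes backwards.
2. Remove cells at 800 × g, then pellet vesicles at 10,000 × g and blot their cytochrome c, because export is not firmly established.
3. Divide mitochondrial cytochrome c by treatment-stable VDAC to correct for loading, giving m.
4. Compare 100 × (1 − m_amyloid/m_vehicle) between genotypes, because later export cannot hide this loss. Call it net depletion unless cytosolic and vesicular gains account for it.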